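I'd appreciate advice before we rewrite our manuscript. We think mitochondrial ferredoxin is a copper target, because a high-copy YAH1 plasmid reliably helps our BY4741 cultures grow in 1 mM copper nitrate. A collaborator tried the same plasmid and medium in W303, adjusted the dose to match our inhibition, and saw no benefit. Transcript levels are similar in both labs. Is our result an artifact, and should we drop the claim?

Your two strains differ at HAP1, which regulates respiratory genes and is defective in BY4741. That mild weakness can make ferredoxin rescue visible, so repeating overexpression in W303 is a poor test of your claim. Spare capacity may explain the difference, although the mechanism is unproven and the evidence is slim. I would do the following.

1. Give BY4741 functional HAP1 or a control plasmid, each with YAH1 or empty vector. Measure ln(2)/doubling time with and without copper in three independent runs. If HAP1 suppresses protection, report background dependence and retain the candidate.
2. Ask your collaborator to test partially functional YAH1 alleles in W303, using copper that only just affects the wild type. Added sensitivity would support your claim in a robust host.
3. Establish damage by preloading with iron-55, washing, and incubating with or without copper. Count label per amount of immunoprecipitated ferredoxin, and check separately that overexpression restores Rli1-dependent ribosomal export.

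Don't try to coax a rescue by deleting SOD2 or methionine sulfoxide reductases. The former can make extra ferredoxin harmful, and the latter can eliminate its benefit.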